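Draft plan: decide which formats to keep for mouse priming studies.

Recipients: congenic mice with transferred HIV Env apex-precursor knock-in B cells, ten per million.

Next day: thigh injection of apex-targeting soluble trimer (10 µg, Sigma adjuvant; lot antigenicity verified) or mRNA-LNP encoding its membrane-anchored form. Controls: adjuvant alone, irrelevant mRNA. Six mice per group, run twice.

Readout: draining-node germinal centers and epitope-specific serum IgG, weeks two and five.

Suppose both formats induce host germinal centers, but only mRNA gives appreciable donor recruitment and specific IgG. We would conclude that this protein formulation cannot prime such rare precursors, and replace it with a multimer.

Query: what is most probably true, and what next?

The proposed conclusion concerns what the formulation can do, while the observation would come from one injection site. Success with mRNA shows that the transferred cells survive and can respond at ten per million. Verified antigenicity argues against a bad lot, and two runs with two time points make chance or a simple delay unlikely. Missing serum IgG also argues against a strong response hidden in an unsampled node.

Do host germinal centers show that the protein had a fair chance? Only partly. Even if they exceed the adjuvant control, they could be responding to the exposed trimer base or to degraded protein. They do not establish that enough intact apex reached the follicles for long enough to recruit rare cells.

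That makes me look at the thigh injection. It suits mRNA-LNP, which reaches local nodes efficiently and supplies fresh, membrane-displayed trimer for days. A protein bolus in Sigma adjuvant may give those nodes only a brief supply of a fragile quaternary epitope, and at this frequency a single node holds very few precursors at any moment. The same adjuvant is commonly given intraperitoneally in mice, where antigen reaches the spleen and a much larger pool of B cells. Low valency could certainly explain the failure, but so could the route, and none of the controls separates them.

My reading is that mRNA primes better by thigh injection, while the protein may well prime by another route. I am confident that inability has not been shown, and much less certain of a rescue. I would keep mRNA and, before building a multimer, compare the same protein dose and adjuvant intraperitoneally and in the thigh at the same precursor frequency, reading donor germinal center cells in spleen and nodes alongside serum IgG. Failure by both routes would justify replacement.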